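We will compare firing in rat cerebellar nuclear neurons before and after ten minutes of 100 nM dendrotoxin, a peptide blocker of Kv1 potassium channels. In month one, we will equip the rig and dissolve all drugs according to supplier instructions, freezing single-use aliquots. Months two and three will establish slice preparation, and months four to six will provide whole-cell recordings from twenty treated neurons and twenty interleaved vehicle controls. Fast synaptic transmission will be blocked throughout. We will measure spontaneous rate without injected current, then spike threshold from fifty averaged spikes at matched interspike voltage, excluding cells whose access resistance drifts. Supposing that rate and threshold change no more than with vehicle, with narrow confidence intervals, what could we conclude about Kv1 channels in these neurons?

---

An unchanged rate and threshold could mean either that the channels contribute little or that they were never blocked. Narrow confidence intervals cannot separate those possibilities, because an inactive solution would match vehicle very precisely.

The nominal dose seems sufficient. Dendrotoxin acts at low nanomolar concentrations, so 100 nM leaves a good margin, and ten minutes should reach cells near the slice surface. Recording artifacts also seem unlikely to hide an effect. Interleaved controls capture whole-cell rundown, synaptic blockade removes fast network compensation, and matched voltage with stable access makes the thresholds comparable.

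The calendar troubles me more. The peptide is dissolved in month one and used in months four to six, so it will have spent roughly three to five months as a frozen solution. Its disulfides make it fairly sturdy, and single-use aliquots avoid repeated thawing. Still, dissolved peptides keep less reliably than dry powder, and correct reconstitution does not guarantee that storage life. Freezing concentrates solutes and can shift pH, encouraging aggregation, while this strongly basic peptide can also stick to tubes and perfusion lines. At about 7 kDa, 100 nM is only 0.7 µg per milliliter, so small losses matter. Every aliquot shares the same history, meaning that twenty neurons would repeat any failure, and nothing in the plan would expose it.

Even fully active toxin has limited reach. Alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6, and dendrotoxin-K mainly targets Kv1.1. That narrows the wording of a conclusion without undermining the experiment.

As planned, you could conclude only that this preparation had no detectable effect. The stock may well survive, but I am sure this null could not establish that. Keep the toxin dry until recordings begin, and confirm during the recording period that it blocks a known Kv1 current through the same perfusion lines. A null would then support saying that dendrotoxin-sensitive Kv1 channels contribute little to spontaneous rate or threshold under your conditions.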